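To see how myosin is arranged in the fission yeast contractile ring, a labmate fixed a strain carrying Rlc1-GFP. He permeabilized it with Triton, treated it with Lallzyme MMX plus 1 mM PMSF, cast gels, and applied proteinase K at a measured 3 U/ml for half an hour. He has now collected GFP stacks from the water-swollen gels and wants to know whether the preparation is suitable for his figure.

These rings may be underexpanded or warped, however well the gels swelled. Such light proteinase K treatment seems to need help from the protease that contaminates Lallzyme, and his PMSF would suppress that help.

He should repeat the preparation without inhibitor. To spare GFP, he should skip the initial Triton and polymerize with 0.05% fresh glutathione. Because the evidence about PMSF is only qualitative, he should measure both preparations against unexpanded cells, and use only samples whose cells and nuclei have both widened about fivefold.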